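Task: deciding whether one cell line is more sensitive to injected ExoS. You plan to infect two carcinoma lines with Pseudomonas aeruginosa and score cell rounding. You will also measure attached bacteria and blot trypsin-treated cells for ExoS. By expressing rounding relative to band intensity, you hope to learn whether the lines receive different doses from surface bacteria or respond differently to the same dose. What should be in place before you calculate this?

Likely problem: The band may not represent the surface-injected dose. Lines with about equal binding can differ several-fold in both uptake and protected ExoS. This is known for MTC and MTLn3 rat carcinoma cells infected with bacteria that lack native effectors and express ExoS from a plasmid. In other lines, check for it.

Cause: The reason is unsettled. Internalized bacteria may provide the extra ExoS, since trypsin would spare their contents and secretions. They visibly secrete GAP-inactive ExoS, and the band generally follows uptake, but there are exceptions and their share is undetermined. Alternatively, higher host Rho/ROCK activity may independently increase uptake and surface injection. You take the same steps under either explanation.

What to do:

1. Relabel the blot measurement as protected, cell-associated effector.
2. Set up parallel infections on chamber slides, initially at 10^7 CFU/ml for 3 hours. Matching the blot's medium, dose and duration is prudent, though its value is unproven.
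3. Stain external bacteria with an antibody to lipopolysaccharide. Then fix, permeabilize and stain the whole bacterial population in a second color.
4. Confirm that all labeled bacteria in unpermeabilized wells show both colors.
5. Score about 150 cells per condition over several independent infections, treating bacteria with only the second color as internal. Do this for each strain, as ExoS affects uptake.
6. Calculate internal bacteria per cell in line A over line B, and compare that with the corresponding band ratio.

Reading the result: Consistently more internal bacteria in the stronger-band line leaves the blot ambiguous, however low the counts. Both explanations predict that pattern, so neither assign a cause nor divide the band by uptake. Comparable counts make uptake a less likely explanation, but internal bacteria could still secrete different amounts.

Decision: Use the band as relative surface-injected dose only when both lines have essentially no internal bacteria and equal binding and viability. Failing that, present rounding, protected ExoS and uptake separately, and drop the calculation of sensitivity per injected dose.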